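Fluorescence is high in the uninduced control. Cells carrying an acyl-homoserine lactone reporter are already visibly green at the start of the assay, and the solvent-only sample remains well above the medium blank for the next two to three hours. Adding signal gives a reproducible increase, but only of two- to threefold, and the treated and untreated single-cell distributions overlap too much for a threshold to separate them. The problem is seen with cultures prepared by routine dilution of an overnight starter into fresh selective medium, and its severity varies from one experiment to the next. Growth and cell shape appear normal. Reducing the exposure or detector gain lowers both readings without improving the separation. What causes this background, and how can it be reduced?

The likeliest cause is stable GFP carried over from the overnight starter. Leaky expression accumulates in stationary phase and takes several divisions to dilute out, so background varies with starter age.

Follow untreated cells through growth alongside a nonfluorescent control:

- If fluorescence per cell falls, it is carryover. Dilute a fresh starter 1:1,000 and keep OD600 below 0.2 for eight to ten generations, rediluting as needed, before inducing.
- If it levels off high, the promoter is leaky. Try a lower-copy vector, less receptor expression or destabilized GFP.
- If it rises with density, the host may make its own signal. Use a synthase deletion strain.

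Even destabilized GFP(ASV) can persist for hours in P. aeruginosa. This varies by strain, so check how fast yours fades in nutrient-free, signal-free buffer before shortening the outgrowth.

Standardize starter age and induction OD, and use minimal medium if possible, because LB adds green background.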